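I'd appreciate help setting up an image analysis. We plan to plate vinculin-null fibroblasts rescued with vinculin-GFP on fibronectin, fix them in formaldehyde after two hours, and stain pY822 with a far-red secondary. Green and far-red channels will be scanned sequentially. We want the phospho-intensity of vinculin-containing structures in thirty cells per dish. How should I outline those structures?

Bleed-through needn't trouble you with such widely separated dyes scanned in turn.

Outlining from a "total" channel can fail if detection depends on a site that some forms of the protein conceal. That may be why the monoclonals V9131 and V4505 miss cytoplasmic pY822 puncta in developing mouse heart, where masking on them discards real signal. In your cells, though, all the vinculin is tagged, and GFP fluoresces without any vinculin epitope having to be exposed. Phosphorylated and unphosphorylated molecules both contribute.

Go ahead with an ordinary total-protein mask. Subtract background, segment the GFP channel using one thresholding rule throughout, and measure mean far-red intensity within each object. Average by cell and then by dish.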